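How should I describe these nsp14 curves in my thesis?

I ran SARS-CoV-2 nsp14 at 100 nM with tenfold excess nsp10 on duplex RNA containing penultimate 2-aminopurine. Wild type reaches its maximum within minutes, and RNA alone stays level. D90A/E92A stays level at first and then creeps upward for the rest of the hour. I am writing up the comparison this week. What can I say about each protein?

Most people would first blame RNase and remake the mutant, but that assumes a clean preparation must be inactive, which is disputed. A delayed, nsp10-dependent rise has been seen with your reporter, and the equivalent mutant of a related coronavirus can retain activity. Other labs get nothing by FRET or gels despite plenty of protein. The reason is untested, so check your own material.

Take separately purified subunits and run nsp10 alone, each nsp14 alone, and both mixtures at your original concentrations. The mutant-only well matters, because RNase could have arrived with either protein. Comparable activity from one component points to contamination. Activity that appears only after mixing supports catalysis by the complex, though it cannot rule out wild-type carryover. Test the same preparation by FRET or gel too.

Use RNA alone as zero. Your delay is compatible with the two excisions needed to free the reporter, so compare lags and the following linear slopes per unit enzyme. The one-hour value would understate the defect because wild type ran out of substrate long before. In the thesis, say whether activity was detected, and give your conditions and detection limit.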